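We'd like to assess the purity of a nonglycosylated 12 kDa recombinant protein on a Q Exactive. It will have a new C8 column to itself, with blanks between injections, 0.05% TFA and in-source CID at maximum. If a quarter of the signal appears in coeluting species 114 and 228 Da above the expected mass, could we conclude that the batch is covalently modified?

Carryover is the usual worry, but a new, dedicated column and intervening blanks cover that.

What concerns me is treating survival at full voltage as proof of a bond. An activation setting isn't a measure of absorbed energy, so loose complexes may come through intact. Your spacings fit one and two TFA molecules, at 113.993 Da each, and you could reject a good batch.

With glycoprotein on the related Exactive Plus, 100 V in the source can leave about 30% adducts, whereas All Ion Fragmentation at 10 eV leaves about 3%, probably because the collision cell activates ions more effectively. For your protein and instrument, that is a suspicion to test. Inject with source CID off, with it on, and then with All Ion Fragmentation at its lowest energy. Adducts should shrink as the bare protein peak grows. If doubt remains, replace TFA entirely with 0.05% difluoroacetic acid, keeping the collision cell on, and call the species covalent only if those same offsets persist.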